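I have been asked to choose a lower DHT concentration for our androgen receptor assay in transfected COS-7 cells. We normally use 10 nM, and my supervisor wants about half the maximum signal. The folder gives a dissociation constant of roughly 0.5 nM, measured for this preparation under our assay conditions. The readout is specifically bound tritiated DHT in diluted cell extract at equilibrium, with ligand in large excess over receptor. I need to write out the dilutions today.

Can I get the dose from affinity alone? I would hesitate if the signal came from transcription. A natural PSA reporter in these cells can be almost off at 1 nM DHT despite responding strongly at 10 nM, while a tandem-element reporter needs much less hormone. That behavior varies among labs, and anyone moving on to luciferase should check it by titrating their own construct.

Here, though, I am counting bound ligand. No promoter stands between binding and the signal, so the dissociation constant is exactly the quantity I need.

I will use the ordinary single-site equation, occupancy = c / (Kd + c). Because ligand is in large excess, the added concentration is a good approximation of the free concentration c. Half occupancy falls at 0.5 nM. Our usual 10 nM fills about 95% of sites, so I expect slightly more than half our usual specific counts.

I will prepare 0.5 nM, include matched tubes with excess unlabeled DHT to subtract nonspecific binding, and run the assay as usual.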